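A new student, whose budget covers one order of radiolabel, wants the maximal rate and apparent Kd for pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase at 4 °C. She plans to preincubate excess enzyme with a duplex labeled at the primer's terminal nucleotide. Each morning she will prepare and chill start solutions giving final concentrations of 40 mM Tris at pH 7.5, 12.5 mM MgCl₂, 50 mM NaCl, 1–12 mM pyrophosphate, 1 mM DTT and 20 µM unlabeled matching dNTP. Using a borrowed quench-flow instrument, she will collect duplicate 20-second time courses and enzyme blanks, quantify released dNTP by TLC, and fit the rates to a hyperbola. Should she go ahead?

The kinetic design is reasonable. Excess enzyme puts the labeled duplex into a preformed complex, so the observed rate should not be limited by DNA binding. The unlabeled dNTP dilutes released label, making its reincorporation negligible, and refills the shortened primer. Residual exonuclease activity would release a monophosphate, which TLC separates from the triphosphate. Twenty seconds may cover only part of the slowest reactions, but the first time course would reveal that cheaply.

The serious risk lies in the start solutions. Magnesium pyrophosphate is poorly soluble, and these mixtures combine millimolar amounts of both components and then stand for hours. With equal-volume mixing, the syringe concentrations would be twice the final values for anything supplied only from that side, reaching 24 mM pyrophosphate. Precipitation is likely over much of the range, although its onset is hard to predict and a fine haze could go unnoticed in a chilled tube.

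Dissolved pyrophosphate would then stop tracking the nominal concentration, while magnesium would also be lost. The rates could level off into a convincing hyperbola that reflects solubility, giving a false maximal rate and Kd. Duplicates drawn from the same solution would agree, enzyme blanks would reveal nothing, and solids could obstruct the borrowed instrument. Keeping the two components apart until mixing leaves only seconds for crystals to form, though that may still suffice at the highest concentrations, where chelation also leaves little free magnesium.

She should go ahead only after moving all the MgCl₂ into the enzyme and DNA syringe, at 25 mM for equal-volume mixing, and leaving the pyrophosphate solutions free of magnesium. Before ordering label, she should mix unlabeled versions at 4 °C, follow light scattering for a minute, and restrict the series to concentrations that stay clear well beyond 20 seconds.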